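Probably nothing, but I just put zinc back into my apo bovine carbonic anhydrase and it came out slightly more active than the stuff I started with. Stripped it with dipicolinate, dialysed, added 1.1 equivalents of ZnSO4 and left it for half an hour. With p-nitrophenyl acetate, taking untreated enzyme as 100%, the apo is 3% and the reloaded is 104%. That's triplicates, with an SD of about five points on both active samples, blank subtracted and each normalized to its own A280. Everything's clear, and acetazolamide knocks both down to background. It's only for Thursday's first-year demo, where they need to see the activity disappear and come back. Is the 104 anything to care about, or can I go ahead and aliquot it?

Go ahead and aliquot it. With triplicates and an SD of five, a four-point gap is about one standard error of the difference, so 104% simply means full recovery.

Keep it at 4 °C until Thursday. The apo sample is the one to look after, because stray zinc will bring its activity back early. Store it in clean plastic, use Chelex-treated buffer if you have it, and check it that morning. Make the p-nitrophenyl acetate stock fresh and give the students a no-enzyme blank, since the substrate slowly yellows in buffer and can make the apo look active.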